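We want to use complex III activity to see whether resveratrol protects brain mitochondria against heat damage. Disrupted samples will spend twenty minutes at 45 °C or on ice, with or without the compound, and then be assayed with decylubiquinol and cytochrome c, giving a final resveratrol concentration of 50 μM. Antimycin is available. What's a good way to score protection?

Your protective agent travels into the measurement, where it can react with the substrates. Any score based on working minus blocked enzyme takes for granted that the background is the same in both states. A competing reaction can undermine this, making a change in the assay look like a change in the sample.

At that concentration, resveratrol can drive up the antimycin-insensitive rate with no fall in the total, probably through nonspecific electron transfer. The calculated activity then drops, even if the blank contains the same dose. You could miss real protection, or decide that resveratrol adds to the injury. Nor can you assume that the error is equal in heated and chilled samples.

Before calculating any score, record initial total and insensitive rates for all four groups and plot them next to their difference, in the same units. Compare resveratrol with vehicle within each preparation and temperature, with confidence intervals across preparations. Begin with the chilled pair: if the blank rises and the total holds, suspect interference and don't call it enzyme damage. Then identify which rate accounts for any difference in the heated pair. If resveratrol shifts the blank, confirm protection or harm with an independent readout, such as quinol-driven oxygen consumption.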